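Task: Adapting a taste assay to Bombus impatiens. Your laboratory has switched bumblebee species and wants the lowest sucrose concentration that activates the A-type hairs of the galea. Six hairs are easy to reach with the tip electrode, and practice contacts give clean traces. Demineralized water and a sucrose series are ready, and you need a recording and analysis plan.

The usual plan is to record all six hairs and subtract each blank or add a position term, but both corrections assume a constant background. In Bombus terrestris, hairs 4–6 from the tip fire more to water than hairs 1–3, with spikes indistinguishable from the main sugar neuron's. Solutes suppress that firing, so a fixed correction can hide weak sugar responses.

That pattern has narrow support and may differ in your species, so map it first.

1. Apply water to all six positions in pilot bees.
2. Run a lactose series, checking that it does not stimulate, to see how the background changes with concentration.
3. Fix the quietest positions before viewing sucrose responses, and use only those in every bee. If the pattern carries over, they will be hairs 1–3.
4. Present water and then sucrose, leaving at least three minutes between contacts.
5. Model the counts with concentration as a factor and random intercepts for bee and hair within bee. Report the lowest step significantly exceeding water after multiplicity correction, alongside the preceding step.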